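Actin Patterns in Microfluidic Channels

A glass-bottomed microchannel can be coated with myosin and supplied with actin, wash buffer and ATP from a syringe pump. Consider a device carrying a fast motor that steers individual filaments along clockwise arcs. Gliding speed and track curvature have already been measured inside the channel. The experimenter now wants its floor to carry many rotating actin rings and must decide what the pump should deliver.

Deliver enough actin to leave about 15 filaments/µm² after washing, near where collective motion begins. Measure this by dividing the fluorescent filament count by both the area and the labelled fraction. Rings should mature roughly ten minutes after ATP arrives. Although heavier loading provides more collisions, it yields fewer and later rings well before the floor is covered. Pumping aligns filaments into streams, and crowding apparently keeps them from curving out. The target has limited support across motors and devices, so confirm it in channels loaded more lightly and more heavily.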